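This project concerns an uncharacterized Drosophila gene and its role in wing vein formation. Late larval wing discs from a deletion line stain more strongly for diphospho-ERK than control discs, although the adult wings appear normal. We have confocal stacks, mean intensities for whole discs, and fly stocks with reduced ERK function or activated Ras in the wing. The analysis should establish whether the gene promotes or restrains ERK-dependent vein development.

A quick conclusion that the gene restrains ERK could have the direction backward. In the C. elegans germline, rskn-1 loss adds phosphorylated ERK at the gonad loop, yet suppresses activated Ras and enhances weak mpk-1. The small oocytes caused by Ras are linked to activation elsewhere, in early pachytene. That example rests on one allele and mostly qualitative images, so we will test whether anything similar applies in flies.

1. Staining will be measured by region. Each genotype will be prelabeled with a different marker antibody, then stained in one tube and imaged on one slide at the control exposure. Prospective veins, intervein tissue and the margin will be scored separately.

2. Each pattern will be compared with the adult wing. Extra signal outside the place or stage of vein specification will not justify predicting enhancement of Ras. If the protein is an ERK substrate, we will consider suppression, since it might both transmit the signal and supply negative feedback.

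3. The primary analysis will use crosses into both existing stocks. More vein loss with weak ERK, together with less extra vein under activated Ras, will indicate that the gene promotes this output. The reverse will indicate an inhibitor. Mixed results will be reported as unresolved.

4. All genotypes will be raised at both 20 and 25 °C and compared within each temperature, since even deletions can have temperature-dependent effects.

5. We will check the conclusion against phosphorylation of an ERK substrate, using a reagent validated in discs, and against a marker of vein fate. Wing appearance alone will not establish a signaling change.

No phosphatase mutant will be assumed to represent high output. Worm labs disagree on whether losing the proposed phosphatase LIP-1 raises or lowers germline signaling, so any such control must be verified in our region and for our trait.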